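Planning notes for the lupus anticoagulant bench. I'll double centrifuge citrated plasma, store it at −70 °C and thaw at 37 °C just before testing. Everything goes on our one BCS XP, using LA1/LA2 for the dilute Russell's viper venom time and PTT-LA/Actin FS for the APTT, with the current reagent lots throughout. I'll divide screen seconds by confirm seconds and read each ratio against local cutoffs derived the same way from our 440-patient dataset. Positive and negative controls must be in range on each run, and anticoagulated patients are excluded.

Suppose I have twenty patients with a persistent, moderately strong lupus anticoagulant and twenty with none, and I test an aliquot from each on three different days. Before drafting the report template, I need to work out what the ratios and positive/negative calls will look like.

My first question is whether dividing raw seconds could mislead without normalizing to pooled normal plasma. Screen and confirm reagents have different baseline clotting times, so a negative sample needn't give 1.0, especially with PTT-LA over Actin FS. But my cutoffs come from the same calculation, analyser and lots. Dividing both the result and the cutoff by a fixed normal ratio would change no call.

Daily normalization could also absorb some drift between runs. With controls in range, I'd roughly expect ratios to vary by a few percent, enough to flip a borderline sample but well short of the margin for a moderately strong anticoagulant. Residual platelets could release phospholipid on thawing and mask a weak one, but double centrifugation and separate aliquots make that unlikely to matter here.

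I therefore expect the twenty positive patients to be called positive on all three days, with dilute Russell's viper venom ratios of roughly 1.5 to 2 or more in those who react in that system. The twenty negatives should cluster near each pair's own baseline and stay negative, apart from an occasional result near the cutoff. Some positives may react in only one system, which is ordinary antibody heterogeneity and still counts as positive.

I can draft the template as planned, showing screen seconds, confirm seconds, the ratio, its local cutoff and the call for each system, followed by an overall interpretation. I'll label the ratios as non-normalized and reverify the cutoffs when a lot changes.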